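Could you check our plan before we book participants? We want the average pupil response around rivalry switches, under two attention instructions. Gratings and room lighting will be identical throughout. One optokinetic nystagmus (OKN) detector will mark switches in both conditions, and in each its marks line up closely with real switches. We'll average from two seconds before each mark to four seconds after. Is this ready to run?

Luminance is the usual worry with pupils, but yours is the same in both conditions.

You are also letting an imperfect detector stand in for perception. Such devices can invent events at a steady pace while missing a proportion of real ones. That is probably why OKN tends to overcount slow switchers and undercount fast ones, making group differences in rate look too small.

For that to mislead you, however, your result would have to depend on the number of switches per minute. Yours is a waveform averaged around each event. Miscounting matters much less there, provided that the marks fall at real switches and the same detector serves every condition, and you meet both requirements.

Go ahead as planned. Mark the switches, cut your six-second epochs, average within each participant, and compare the two instructions.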